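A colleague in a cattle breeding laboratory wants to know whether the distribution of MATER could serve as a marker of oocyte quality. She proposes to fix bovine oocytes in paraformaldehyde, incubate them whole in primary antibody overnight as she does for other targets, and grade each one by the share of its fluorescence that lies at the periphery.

Her grades might reflect the staining schedule. In mouse oocytes prepared this way, overnight incubation gives MATER a false peripheral ring. Findings differ among labs, and cattle may behave differently, so this is a reason to check. She should halve one fixed batch, stain one half immediately with an hour in primary at room temperature and the other overnight, and match the imaging settings. Any ring after the short stain needs confirming in sections. She should grade from same-day staining unless both halves prove free of rings.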